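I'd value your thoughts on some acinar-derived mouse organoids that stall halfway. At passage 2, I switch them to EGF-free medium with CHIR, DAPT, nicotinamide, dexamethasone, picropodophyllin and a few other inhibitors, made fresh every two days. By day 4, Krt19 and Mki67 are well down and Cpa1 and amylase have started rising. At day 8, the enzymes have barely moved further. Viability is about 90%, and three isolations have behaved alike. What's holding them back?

My best bet is that dexamethasone and picropodophyllin are staying in too long. Both help start redifferentiation, but continued exposure blunts the late enzyme rise. Krt19 and Mki67 fall either way, so the medium can appear to be working. Three matching isolations with good viability point to the recipe, though the time course alone can't identify the component. I'd consider these in order:

1. The early triggers become a brake. Give dexamethasone and picropodophyllin (0.2 µM) for days 0 to 4 only, then change completely into the same medium without either. The best pulse length may differ in your hands. If withdrawal doesn't help, look at the other inhibitors, especially any targeting MEK, PI3K or mTOR.

2. A maturation signal is missing. Acinar cells scale enzyme production to hormonal and secretory demand. From day 4, try 10 to 100 pM cerulein, and check that your base supplies insulin. Avoid nanomolar cerulein, which can injure cells and push them back toward a ductal state.

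3. Only a subset is converting. A minority that finishes early would give the same bulk plateau. If so, start with smaller, evenly sized organoids at passage 1, and clean up the acinar preparation by gravity settling to reduce duct carryover.

The quickest discriminator is staining days 4 and 8 for amylase, PTF1A and MIST1. Widespread PTF1A with weak MIST1 and amylase favors the first two explanations, whereas a few bright cells among negative neighbors favor the third. Include fresh acini to see how large the gap really is, and expect partial recovery.

For the next run, split one culture at day 4 into unchanged medium, withdrawal of each drug separately, withdrawal of both, and withdrawal of both plus cerulein. Judge by Cpa1 and amylase at days 8 and 12, including amylase activity per unit DNA, since protein can accumulate after transcripts level off. Keep CHIR, DAPT and nicotinamide throughout, as they support acinar identity.

If nothing helps and PTF1A stays low, inducible Ptf1a expression is the fallback for testing whether the acinar program itself is limiting.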